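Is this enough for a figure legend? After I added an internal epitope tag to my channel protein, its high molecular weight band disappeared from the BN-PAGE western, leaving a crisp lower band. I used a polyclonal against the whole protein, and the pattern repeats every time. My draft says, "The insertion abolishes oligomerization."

Run one extract on duplicate native blots, probe with your polyclonal and an anti-tag antibody, and pair this with an independent transport or conductance assay. Epitopes available in a small species can be hidden in the full complex, even from a polyclonal, and repetition would simply reproduce that blind spot. The tag antibody can fail too, which is why function matters. A specific full-size band with either probe means some oligomer forms. Claim a defect only if both show just smaller forms and activity changes accordingly. Meanwhile, write, "The complex was not detected."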